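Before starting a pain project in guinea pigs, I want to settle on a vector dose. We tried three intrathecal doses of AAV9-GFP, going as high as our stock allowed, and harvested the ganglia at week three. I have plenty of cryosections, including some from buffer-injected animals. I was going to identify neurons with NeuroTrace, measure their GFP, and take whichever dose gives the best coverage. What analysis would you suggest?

Judge each dose on both coverage and injury. At the top dose especially, NeuroTrace may fail to label some intensely green neurons, and a good percentage can come from a ganglion that has lost cells.

Add DAPI and blind yourself to dose. With GFP switched off, mark the N stained neurons that show nuclei. Use one threshold from the buffer group to identify the P positives. Now go through unsaturated GFP images and mark the A additional positive cells that are neuron-sized, neuron-shaped and nucleated. Plot 100 × (P + A)/(N + A) and 100 × P/N for each animal. I cannot predict the difference in guinea pigs, and the formula is not a validated assay. A second neuronal marker can help reveal cells lacking both signals.

On adjacent hematoxylin and eosin sections, rank damage as absent, extra mononuclear cells, or satellite cell nodules replacing single or multiple neurons. Where damage exists, coverage means coverage of the remaining neurons, and that dose could confound a pain experiment. Where tissue is healthy and A is nearly zero, NeuroTrace alone will do until you change the dose, lot, transgene or timing.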